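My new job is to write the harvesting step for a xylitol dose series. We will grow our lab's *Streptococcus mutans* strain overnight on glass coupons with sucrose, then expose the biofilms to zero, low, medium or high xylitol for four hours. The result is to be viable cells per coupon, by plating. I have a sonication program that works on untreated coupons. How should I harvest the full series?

I need a colony to mean the same thing at every dose, and success with untreated coupons doesn't guarantee that. Xylitol can make sucrose-grown biofilms of an *irvR*-overexpressing line withstand sonication within four hours. I don't know whether ours responds that way. If it does, each leftover aggregate will count once, and I could draw a convincing killing curve from living cells.

So I'll start with about three coupons per condition, run the existing program, and put both the suspensions and the coupons under the microscope. If clumps and residue are equally rare throughout, the program stays.

If they aren't, more sonication is my first thing to try. I'll add a couple of cycles at a time, imaging and plating every condition. Counts that fall as I add cycles would warn me of damage. I'll let the images tell me which dose is hardest to disperse.

The whole series will get the shortest program that breaks up that condition with no loss of viability. Failing that, I'll replace plating with a measurement on undispersed biofilms.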